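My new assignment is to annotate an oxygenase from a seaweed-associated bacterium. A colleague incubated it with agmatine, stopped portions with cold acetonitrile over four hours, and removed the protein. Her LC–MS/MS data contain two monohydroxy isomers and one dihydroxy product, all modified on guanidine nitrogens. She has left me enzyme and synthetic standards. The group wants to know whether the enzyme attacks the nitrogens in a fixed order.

A dihydroxyguanidine can shed a hydroxyl without help from an enzyme. If the one it sheds was added first, I get an isomer that looks like a second intermediate, and a fixed order looks random. Leaving out the enzyme won't expose this, since that tube never makes the fragile compound. The evidence I know is a correlation involving dihydroxyarginine, so I have to test agmatine myself.

I'll begin with a new time course, injecting every sample promptly and at the same interval after quenching and protein removal. Since the isomers may overlap on the column, I'll use the standards to choose diagnostic fragments and calibrate each response.

Then comes the essential part. I'll keep those very supernatants at room temperature and run them again after six hours, a day and a week, with an internal standard to correct for evaporation and drift. If an isomer builds up as the dihydroxy product disappears, it has a source that needs no enzyme.

Loss over a week wouldn't tell me how much happens in four hours, though. I'll fit the dihydroxy concentration during storage to D(t) = D₀exp(−kt) and work out f for each isomer by dividing its increase by the decrease in D. Multiplying f by k and by the area under the D curve, through incubation and handling, estimates what breakdown put into each fresh sample. Much more than that would point to another source. This is approximate, because decay in acetonitrile may differ from decay in buffer.

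To confirm, I'll give the enzyme each monohydroxy standard separately and examine the first few minutes of the agmatine reaction. A true intermediate should be converted onward, while a breakdown product should trail the dihydroxy compound.

If one isomer behaves as a breakdown product, I'll place it after the dihydroxy compound with a dashed arrow labeled as proposed nonenzymatic breakdown, without claiming to have excluded direct formation. If it appears first, or the dihydroxy compound is stable in both assay and handling conditions, breakdown is an unlikely explanation.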